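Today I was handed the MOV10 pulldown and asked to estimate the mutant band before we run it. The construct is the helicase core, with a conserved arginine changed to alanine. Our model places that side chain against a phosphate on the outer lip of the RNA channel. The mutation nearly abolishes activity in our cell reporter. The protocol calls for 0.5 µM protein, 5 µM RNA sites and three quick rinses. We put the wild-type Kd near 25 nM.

The reporter tempts me to say "faint," but it measures much more than binding. I need to look at the rest of the channel, which keeps all its contacts.

With RNA in excess, occupancy is about sites/(sites + Kd). Even at 250 nM, I get 5/5.25, or 95%. I will predict a nearly wild-type band, unless the mutant misfolds or escapes much faster during rinsing.

Published experience points both ways, so I will check with a protein titration against trace RNA before claiming anything about affinity.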